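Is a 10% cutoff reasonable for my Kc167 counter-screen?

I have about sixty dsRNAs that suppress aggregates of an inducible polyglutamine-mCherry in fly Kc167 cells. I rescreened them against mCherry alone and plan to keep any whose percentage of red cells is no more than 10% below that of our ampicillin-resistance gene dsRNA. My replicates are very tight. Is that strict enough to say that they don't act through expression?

That depends mostly on whether your amp dsRNA leaves mCherry alone. Flies lack the gene, but a short match to a single fly transcript could be enough to reduce expression. Tight replicates can't expose that, since every reference well contains the same reagent.

If amp gives a fraction c of the neutral signal, a cutoff t lets through losses of 1 − c(1 − t). Supposing c were 0.7, your 10% would really be 37%, and a hit sitting exactly on the control would be down 30%.

So measure c. Look for wells on your plates that were induced but got no dsRNA. Then compare amp, an unrelated control dsRNA and untreated cells side by side under the same induction, and include all three in future. Screen both strands of both controls against the fly transcriptome, aiming for zero 19-nucleotide matches. Get confidence intervals from separate experiments, and extract brightness per cell, as counting red cells misses partial dimming.

When all three agree well inside your cutoff, no adjustment is needed. When the two dsRNAs drop equally, suspect a general dsRNA response and stay with dose-matched controls. When only amp drops, swap it out and multiply your existing ratios by c as a stopgap. Rerun the remaining hits against the validated control in both the mCherry and polyglutamine lines, because amp could have shifted aggregation too.

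Next, confirm each gene with a non-overlapping dsRNA and sort by residual expression change, say within 10%, 20% or 30%. Dial down the inducer to see what loss suppresses aggregates by itself, and put your cutoff below it. Your final calls should survive using either clean control.

Amp may well be fine, as the evidence for this problem is thin and gives no typical size. Before checking, though, claim only that your hits resemble an unvalidated amp control.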